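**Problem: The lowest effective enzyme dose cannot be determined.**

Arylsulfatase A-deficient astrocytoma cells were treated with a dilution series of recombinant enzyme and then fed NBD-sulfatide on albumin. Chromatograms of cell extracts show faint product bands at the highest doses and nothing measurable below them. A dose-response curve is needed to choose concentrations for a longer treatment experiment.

**Remedy:** Improve sensitivity before fitting the curve, since albumin delivers sulfatide poorly and cell extracts miss exported products. Like DNA, this anionic lipid can be carried by a cationic reagent, roughly tripling or quadrupling uptake. Per 35 mm dish, dissolve 5 nmol NBD-sulfatide in 1.5 µL methanol, mix with 1.5 µL FuGENE HD, and add to the medium. Load for 6 hours, wash, and chase for 18 hours. Build the curve from products in the chase medium, using C18 extraction and TLC. Evidence for the gain is narrow, so verify it against albumin in your line.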